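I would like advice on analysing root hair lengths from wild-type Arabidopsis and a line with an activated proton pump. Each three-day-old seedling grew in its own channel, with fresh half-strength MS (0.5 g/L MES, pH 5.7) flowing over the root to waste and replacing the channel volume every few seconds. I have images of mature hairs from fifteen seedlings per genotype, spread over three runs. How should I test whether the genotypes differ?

You can compare the genotypes directly. The time to worry about this recipe is when roots sit on agar or in still liquid. There, acid from activated pumps accumulates, overwhelms 0.5 g/L MES and shortens the hairs, so a parallel set with 10 mM MES is needed to interpret the ranking. Your channels receive fresh medium every few seconds, which carries released acid away before it can build up. You have no need to repeat the experiment at a second buffer strength.

Code the images so that whoever measures them cannot tell the genotype. Trace fully grown hairs in the same region of every root, aiming for about twenty per seedling, and average them to give one value for each plant. Fit a linear model to those values with genotype and run as factors. Plot the seedling means and report mutant minus wild-type length with its 95% confidence interval.

Whichever way the difference falls, read it as the effect of genotype on final hair length under your perfusion conditions.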